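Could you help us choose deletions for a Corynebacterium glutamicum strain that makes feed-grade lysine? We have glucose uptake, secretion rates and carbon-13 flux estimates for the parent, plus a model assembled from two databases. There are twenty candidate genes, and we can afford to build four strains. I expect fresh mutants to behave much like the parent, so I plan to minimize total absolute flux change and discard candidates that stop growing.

Measure resemblance to the parent through metabolite turnover. Your proposed distance depends on how each database wrote its equations: doubling a reaction's coefficients halves its flux and the cost of changing it. You could discard a viable strain because of notation. Turnover multiplies coefficient by flux, which cancels the effect.

1. Separate reversible reactions into nonnegative forward and backward parts in both the stoichiometric matrix S and the parent fluxes w.
2. For every internal metabolite, cofactors included, write tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.
3. Minimize Σₘ|tₘ(v) − tₘ(w)| with Sv = 0, your bounds, and the deleted reactions shut off.
4. Hold that minimum and break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ. Do this before reading individual fluxes such as lysine export.
5. Take growth from the biomass flux, and check its range at the minimum distance.

Repeat with other parent flux maps that fit your labeling data. Independence from scaling is proven, but evidence of accuracy is thin and comes from yeast, so first try any deletions whose growth you already know.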